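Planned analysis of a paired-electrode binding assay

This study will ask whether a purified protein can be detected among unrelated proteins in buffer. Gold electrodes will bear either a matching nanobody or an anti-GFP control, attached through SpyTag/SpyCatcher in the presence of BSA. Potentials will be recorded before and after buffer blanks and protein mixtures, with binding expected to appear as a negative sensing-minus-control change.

All electrodes entering the analysis, sensing and control alike, will first spend the night at 4 °C in 1× PBS containing 10 nM lysozyme. Without this, unrelated proteins lift the control's potential despite BSA, even when they apparently rinse away, and subtraction can create or enlarge a binding signal. Blanks lacking protein cannot detect that error. The soak suppresses the shift and leaves sensors responsive to target.

We will review each electrode separately before subtracting, and declare detection beyond three standard deviations from the mean control response.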